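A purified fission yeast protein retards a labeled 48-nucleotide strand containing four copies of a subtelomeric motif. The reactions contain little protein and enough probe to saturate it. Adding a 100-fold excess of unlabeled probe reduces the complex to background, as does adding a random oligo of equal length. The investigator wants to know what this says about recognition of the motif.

Let the probe have concentration L and dissociation constant K, and the competitor have concentration xL and constant rK. With protein scarce, the share of protein on the probe is

(L/K)/(1 + L/K + xL/(rK)).

Saturation makes the 1 negligible, so the remaining signal is approximately

f = 1/(1 + x/r).

At x = 100, equal affinity gives 1% and tenfold weaker affinity gives 9%. Both can look like empty lanes. Moreover, the complementary strand's affinity appears nowhere in this expression, so no competitor dose in these tubes can reveal a preference for it, however strong.

Each candidate therefore needs its own measurement. For one immobilized DNA at protein concentration P, mass action gives occupancy P/(Kd + P). The equilibrium surface plasmon resonance response is then

R = Rmax × P/(Kd + P).

Fit this separately for each strand, the duplex and matched scrambles, using concentrations that bracket Kd. Selectivity is the ratio of the fitted constants, which are apparent because repeats offer several sites. Binding too weak to fit yields only a lower bound on Kd.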